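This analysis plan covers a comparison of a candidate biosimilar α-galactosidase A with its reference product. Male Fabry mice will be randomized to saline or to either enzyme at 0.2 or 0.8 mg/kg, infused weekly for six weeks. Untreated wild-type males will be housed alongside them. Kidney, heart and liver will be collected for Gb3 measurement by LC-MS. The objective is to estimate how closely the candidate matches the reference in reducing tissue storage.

**Primary endpoint.** The kidney comparison will use non-hydroxylated Gb3. Species bearing one or two additional ceramide hydroxyls are largely unaffected by infused enzyme, so including them favors a false impression of similarity. For illustration, if half the starting Gb3 is fixed, products leaving 15% and 30% of the other half give totals of 57.5% and 65%. Total Gb3 will suffice for heart and liver, which lack this pool.

**Procedure.**

1. All three hydroxylation classes will be acquired across approximately C16–C26 acyl chains, saturated and unsaturated. The d18:1/16:0 species, neutral mass 1023.67, is defined as non-hydroxylated. Each additional hydroxyl contributes 15.9949 Da.
2. Protonated ions will be extracted at 2 ppm from high-resolution positive scans spanning m/z 750–1600. Any use of sodium adducts will require excluding potassium adducts, which mimic hydroxylation within 0.021 Da.
3. The species list will be established from pooled saline and treated kidney extracts. Structural class assignments will be frozen before unblinding.
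4. Species will be quantified against the internal standard, expressed per milligram of protein and summed by class within each mouse.
5. At each dose, the candidate-to-reference ratio of geometric means for the primary endpoint will be presented with its confidence interval.
6. Percent remaining, 100 × treated/saline, will be tabulated for each class and the total. Hydroxylated Gb3 will be described as continuing storage.

**Checks.** We will confirm that hydroxylated classes remain close to saline and report any reduction as a separate finding. Chain length and unsaturation will be examined as alternative groupings. If both products bring non-hydroxylated Gb3 to wild-type levels, ranking will require a lower dose.

**Limitations.** Support is confined to small, short-term work in male mice, and a gain in discrimination is predicted but unproven. Residual total Gb3 will not be taken as proof of poor delivery. Extension to females, humans, longer dosing or other therapies requires verification.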